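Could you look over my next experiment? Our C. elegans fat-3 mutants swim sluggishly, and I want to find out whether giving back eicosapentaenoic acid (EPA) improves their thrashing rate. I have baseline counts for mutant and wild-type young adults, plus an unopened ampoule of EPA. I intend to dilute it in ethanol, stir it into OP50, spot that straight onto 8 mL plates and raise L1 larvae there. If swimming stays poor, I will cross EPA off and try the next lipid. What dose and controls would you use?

Order high-purity EPA methyl ester before you start, and make that your main treatment. A free fatty acid stirred into the food at seeding can fail even when the worms need that lipid, so your ampoule could lead you to discard a good candidate. The ester is thought to cross membranes more easily, although that is unproven. I am extrapolating from arachidonate and dauer formation, so include your free acid to see whether form matters for swimming.

Make both stocks at 100 mM in ethanol and freeze them under argon. Begin at 50 µM, using stock volume = target concentration × agar volume ÷ stock concentration. For your plates, that is 4 µL each, mixed into the OP50 immediately before spotting. Give mutant and wild-type controls 4 µL of ethanol, and count thrashes at the same stage in every group.

If the ester does little, titrate it and measure EPA in thoroughly washed animals. Cross EPA off only if it has reached the worms and they still swim poorly.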